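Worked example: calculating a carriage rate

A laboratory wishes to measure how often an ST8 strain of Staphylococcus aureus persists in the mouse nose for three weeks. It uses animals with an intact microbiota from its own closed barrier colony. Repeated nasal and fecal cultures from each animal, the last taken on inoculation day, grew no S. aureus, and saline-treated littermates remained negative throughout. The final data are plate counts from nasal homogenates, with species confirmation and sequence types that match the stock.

The interpretation of a positive culture depends on what the animal carried beforehand. Mice of unknown status, particularly those from a new commercial shipment, may have resident S. aureus of the same sequence type as the inoculum. Such residents can make an unsuccessful inoculation appear successful, and finer typing is then required to establish which strain was recovered.

Here, every animal was repeatedly negative before inoculation, and the control littermates stayed negative. The mice have been verified free of S. aureus, so the inoculum is the only plausible source of the colonies. Species confirmation and the matching sequence type are sufficient, and the standard calculation applies.

Divide the number of culture-positive inoculated mice by the number of inoculated mice sampled. Give a confidence interval that allows for any shared cages. Calculate each burden by multiplying the colony count by the dilution factor and by the ratio of total homogenate volume to plated volume. Report these values as carriage of the inoculated strain, together with the detection limit and the negative baseline and control cultures.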